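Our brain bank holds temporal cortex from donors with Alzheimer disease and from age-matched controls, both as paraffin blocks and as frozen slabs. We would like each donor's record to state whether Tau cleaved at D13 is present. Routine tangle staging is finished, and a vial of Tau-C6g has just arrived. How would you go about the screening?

The natural first move is to stain the blocks and score labelled neurons. However, Tau-C6g stains paraffin mouse brain that has no epitope, and its signal in Alzheimer tissue can survive preadsorption with cleaved Tau. Brown neurons would therefore not demonstrate the cut. Screen the slabs by denaturing western instead.

1. Extract in RIPA containing protease and phosphatase inhibitors, including Tau-knockout mouse brain as a negative.
2. Prepare a standard from 200 ng recombinant human Tau and 330 ng active Caspase-6 (37°C, one and four hours), retaining some Tau undigested.
3. Heat donor lysate at 95°C for five minutes, spin, acetone-precipitate the supernatant, and digest 100 µg likewise in caspase buffer.
4. Blot these beside 20 µg per donor with Tau-C6g. On parallel membranes, loss of Tau12 signal with preserved total Tau supports successful digestion.

Enter "detected" for a Tau-sized band absent from knockout brain and intact recombinant Tau. Otherwise enter "inconclusive", because Tau-C6g can miss brain Tau even after deliberate digestion. The evidence is limited, so let your digested donor sample show whether detection works in your hands.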